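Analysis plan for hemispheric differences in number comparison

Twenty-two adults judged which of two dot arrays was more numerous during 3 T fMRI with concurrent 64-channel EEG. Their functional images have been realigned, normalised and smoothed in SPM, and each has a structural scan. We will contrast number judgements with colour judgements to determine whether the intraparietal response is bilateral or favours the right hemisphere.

**Coverage takes priority.** EEG equipment can lower local intensity below SPM's masking cutoff, and exclusion in one adult removes those voxels for everyone. Reading the thresholded map alone could therefore produce false lateralisation. We will first view all individual and group masks on the anatomy, tabulate the fraction of each intraparietal region included, and compare mean functional images with any holes and the cable path.

**Correction is conditional.** Intact data will be left unchanged. If excluded cortex retains signal, we will average the participants' smoothed means, M, into G and multiply each participant's smoothed volumes by G / M, protecting against near-zero M. Both model levels will be refitted and their masks reviewed. Remaining holes, including those from shared darkening, will prompt a lower intensity threshold with an explicit brain mask.

**Inference follows verification.** Since support for rescaling is slender, we will regress contrast estimates on 1 − M / G to look for residual artefact. We will compare temporal signal-to-noise across hemispheres, then test left against right in homologous regions with matched coverage. A region lacking usable signal will be declared not assessable.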